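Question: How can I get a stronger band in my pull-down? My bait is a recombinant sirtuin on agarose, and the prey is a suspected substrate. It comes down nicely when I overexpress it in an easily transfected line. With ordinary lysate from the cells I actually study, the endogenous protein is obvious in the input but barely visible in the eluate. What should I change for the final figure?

Best answer: Most people would start by loading more lysate or extracting harder. Your input already shows soluble prey, though, and neither change helps much if cellular sirtuins have removed its acyl groups. Enzymes often grip products more weakly than substrates. Overexpression may swamp that removal, so your transfection result does not validate the endogenous material.

Let the modified form build up while the cells are alive. Start with 10 mM nicotinamide in the medium for the last 24 hours, and keep sister plates on vehicle. Waiting until lysis is too late, because an inhibitor cannot put groups back.

Lyse cold, rotate about 500 µg of each lysate with 30 µg bait overnight at 4°C without added NAD⁺, and wash five times. Include tag-only resin for both, and compare their bound-to-input ratios.

Support for this is qualitative and limited to one enzyme and substrate pair, so confirm that your cells stay healthy and that immunoprecipitated prey gains acylation. Look beyond acetylation, since propionylation may be what rises. Proving that your sirtuin removes the group takes a separate enzyme assay.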